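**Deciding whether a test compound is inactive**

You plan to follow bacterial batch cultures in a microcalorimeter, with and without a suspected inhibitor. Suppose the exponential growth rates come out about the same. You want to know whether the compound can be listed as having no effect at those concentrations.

Compare the complete heat-flow curves before listing it as inactive. Normal early growth can precede strongly suppressed metabolism. This occurs with uranyl in one *Lactococcus lactis* strain, although copper slows the same strain from the beginning, so each new combination of compound, strain and medium needs its own check.

Use a single inoculum for triplicates of the vehicle control and two doses at the ends of your working range. Continue until heat flow approaches baseline, repeating any run that was stopped early. Subtract cell-free inhibitor blanks. Overlay heat flow against cumulative heat, which makes late differences easier to see, and inspect the time plots for lag.

If the curves coincide, or differ only by a constant factor in heat flow, quote the initial rate and any lag for those doses and that medium.

If later peaks change beyond replicate scatter and beyond what the initial slope implies, you have found an effect of undetermined cause. List the compound as active, and give peak height and position for each phase.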